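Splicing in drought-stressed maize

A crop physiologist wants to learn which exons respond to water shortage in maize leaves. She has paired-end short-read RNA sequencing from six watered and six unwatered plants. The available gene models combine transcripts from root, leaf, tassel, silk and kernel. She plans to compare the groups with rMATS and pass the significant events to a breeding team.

Most people would first run the full annotation and trust whatever passes a stringent P cutoff. However, rMATS builds its comparisons from annotated structures, including those made only in kernels or roots. These can lengthen the significant list considerably without one additional read. Some additions are real, while others describe paths that leaves never make, probably by borrowing reads from expressed isoforms. A small P value shows only that counts changed.

Each event therefore needs both paths verified separately. Using the same alignments, repeat the run with isoforms supported in either watered or dry leaves. Match events by coordinates, allowing the path labels to swap, and flag those found only with the full annotation. Confirm each whole path with long reads or independent leaf data. Failing that, pool the groups and require split reads across every defining junction, which means all three for a cassette exon.

Keep flagged events that pass, and report the unsupported fraction for each run. These checks have not been validated as a filter, so confirm key events by RT-PCR.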